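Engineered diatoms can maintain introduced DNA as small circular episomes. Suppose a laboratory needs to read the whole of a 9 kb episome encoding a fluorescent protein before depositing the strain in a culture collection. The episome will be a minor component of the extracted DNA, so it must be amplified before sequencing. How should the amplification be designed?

Reads from an amplified episome reflect only what the primers let through. Conventional outward primers omit any intervening gap and overwrite their sites. On 8–11 kb circles, PrimeSTAR GXL with an inward pair spanning about 130 bp produces two products: the short span, and the full circle plus that span. The latter leaves no gap.

Preservation of variants at the primer sites remains unestablished, so important calls there need separate confirmation. Run inward and outward pairs together on a dilution series, in separate tubes. When the inward pair yields an episome-sized band, purify it for sequencing.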